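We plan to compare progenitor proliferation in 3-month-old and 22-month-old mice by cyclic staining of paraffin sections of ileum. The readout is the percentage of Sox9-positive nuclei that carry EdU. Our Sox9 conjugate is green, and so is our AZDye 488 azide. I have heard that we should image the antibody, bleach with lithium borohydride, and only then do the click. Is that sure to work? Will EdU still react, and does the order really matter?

Yes, EdU still clicks after borohydride, and yes, the order matters. In paraffin-embedded mouse intestine, EdU labeled with AZDye 488 remains bright even when bleached twice. Staining Sox9 afterward would put its signal on top of that fluorescence. EdU-labeled nuclei could then pass as Sox9 positive and inflate your percentage at either age.

The part you must verify is that your particular Sox9 conjugate bleaches. Nobody has shown that the click itself is what makes the dye persist, so a bright green antibody might linger too.

Stain and image Sox9 first, along with a nuclear counterstain. Apply 1 mg/mL lithium borohydride for 15 minutes, wash, and return to the same fields. Image them at both the Sox9 settings and those you will use for EdU. If Sox9 is still visible, bleach with fresh solution and look again, or move it to another color if it will not clear.

Once its signal is gone, click and image EdU, then align the rounds for counting. Use this order for both age groups, and keep all later antibodies out of green.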